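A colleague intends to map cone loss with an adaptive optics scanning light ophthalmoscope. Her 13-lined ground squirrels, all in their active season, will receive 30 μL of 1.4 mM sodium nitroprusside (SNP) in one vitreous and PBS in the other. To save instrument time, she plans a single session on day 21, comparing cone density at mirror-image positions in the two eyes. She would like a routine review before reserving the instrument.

The single session is the weak point. This dose damages the outer retina in around half of PBS-injected fellow eyes, sometimes as much as in the treated eye. However finely she resolves cones, a comparison between eyes can understate or miss their loss. PBS alone doesn't explain the damage. SNP probably acts on the far eye too, though neither the route nor the role of the second injection is settled.

Above all, she should collect baseline cone images and optical coherence tomography (OCT) in both eyes. Each eye should be measured against its own starting state, with the fellow eye reported as an outcome. She should confirm that she can relocate each field and distinguish fresh disruption from unchanged layers.

Next comes a pilot at her dose, with half the fellow eyes left uninjected and half given 30 μL of PBS from a syringe reserved for it. Both eyes need OCT at baseline and on days 1 and 14. She should also randomize separate squirrels to vehicle only. From day 14 onward, she should measure thinning, lesion extent and cone density at several registered sites, because lesions are patchy.

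The pilot is informative only if treated eyes degenerate in both groups. Damage in uninjected fellow eyes means retaining separate controls. Damage confined to PBS-injected fellow eyes casts suspicion on the second injection, and separate controls stay while uninjected eyes are validated. If all fellow eyes are spared, they can serve provisionally, with continued baseline checks.

Is this sure to work? No. Skipping the PBS injection may not protect the fellow eye, and a small pilot can look clean by chance. Baselines and unexposed animals, however, give her references that don't depend on that eye being spared. She should reserve the baseline sessions and add the vehicle-only group before injecting any animal.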